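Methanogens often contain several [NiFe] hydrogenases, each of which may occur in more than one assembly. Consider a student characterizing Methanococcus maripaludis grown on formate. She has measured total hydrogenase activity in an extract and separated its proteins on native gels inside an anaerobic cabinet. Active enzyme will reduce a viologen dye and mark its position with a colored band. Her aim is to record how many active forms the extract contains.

The staining gas can decide the count. A cabinet's few percent hydrogen dissolves to roughly 30 µM, against 800 µM for the pure gas, and even a principal form may then give no band. She should enclose the gel in anoxic buffer containing 1 mM benzyl viologen, flush the vessel with 100% H2 using safe venting, and hold it under that gas until no more bands develop. An otherwise identical gel in cabinet gas serves only for comparison. It also tests whether this behavior, documented for one cyanobacterial enzyme, extends to methanogens.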